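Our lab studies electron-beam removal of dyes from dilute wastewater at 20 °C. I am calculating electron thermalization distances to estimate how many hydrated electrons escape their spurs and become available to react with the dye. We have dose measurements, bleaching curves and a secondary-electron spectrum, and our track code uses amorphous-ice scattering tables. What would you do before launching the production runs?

I would replace the elastic data below 100 eV. Your medium is essentially liquid water, for which ice tables randomize electron directions too slowly. Spurs come out oversized, mostly through electrons under 20 eV, and you would overpredict the supply reaching the dye. Boosting the tables by a constant cannot correct the whole energy range.

Get liquid-derived elastic mean free paths and the angular distributions that belong with them. Convert each path λ to a cross section with σ = 1/(33.4λ), which gives nm² for λ in nm. Generate θ from the cumulative distribution of (dσ/dΩ)sin θ and make all azimuths equally likely. If you cannot get angular data, use liquid momentum-transfer cross sections isotropically, accepting some loss of accuracy. Retain the ice vibrational losses.

The benefit has not been consistent across laboratories, so benchmark without dye. Check photoinjection distances for energies below 2.5 eV, then the radiolysis root-mean-square separation of about 7–8 nm for 8–14 eV, repeating with your spectrum. Require both, since a faulty model can pass one.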